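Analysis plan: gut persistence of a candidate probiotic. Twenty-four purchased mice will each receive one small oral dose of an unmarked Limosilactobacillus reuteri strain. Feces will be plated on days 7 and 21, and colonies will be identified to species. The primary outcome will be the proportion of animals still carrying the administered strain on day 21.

Species identification cannot establish this outcome. Purchased mice given low-dose nasal Staphylococcus aureus can yield a different strain, even of the same multilocus sequence type, with no detectable inoculum, probably because a resident excludes it. That warrants checking here. We will culture each shipment before dosing and keep separately caged, sham-dosed controls. Genomes of 14 random endpoint colonies per mouse will be compared with verified stock, the saved inoculum, and baseline and control isolates. A mouse will count as colonized only when it yields our strain and that strain is absent from baseline cultures and controls.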